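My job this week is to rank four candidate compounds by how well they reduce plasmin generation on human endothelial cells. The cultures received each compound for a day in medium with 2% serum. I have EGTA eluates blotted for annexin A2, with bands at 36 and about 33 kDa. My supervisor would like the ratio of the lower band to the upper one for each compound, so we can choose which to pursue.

A quick ranking could throw out a compound that works. The ratio assumes plasmin made the lower band, yet in these cultures it can come mainly from a chymotrypsin-like activity, probably in the serum. Plasmin's fragment is nearly the same size, so even complete plasmin inhibition might barely change the ratio.

Before ranking anything, I will set up wells with no inhibitor, 0.66 µM α2-antiplasmin, 30 µM freshly added chymostatin, and both, for the whole incubation. I will repeat the set on EGTA-stripped cells, where plasmin's share shows more clearly. Then I will elute, resolve 30–36 kDa well and use a C-terminal antibody.

I expect only the pair to preserve nearly everything at 36 kDa. If chymostatin alone leaves fragments that added α2-antiplasmin removes, I can retest the compounds with chymostatin present, using the pair as my fully protected control. I must also watch near 31 kDa, where chymostatin alone can leave a fragment. This picture rests on qualitative blots of one line, so I will confirm the ranking with a direct plasmin assay.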